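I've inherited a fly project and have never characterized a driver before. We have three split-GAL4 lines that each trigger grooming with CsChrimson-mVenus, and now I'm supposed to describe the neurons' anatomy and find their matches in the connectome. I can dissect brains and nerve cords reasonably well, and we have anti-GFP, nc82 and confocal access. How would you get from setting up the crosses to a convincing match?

I'd register single-neuron images to a standard template, then search NeuronBridge. Check FlyLight first, since your lines may already be imaged.

Cross each line to your CsChrimson-mVenus reporter and stain five to ten brains with nerve cords per sex with anti-GFP and nc82. Take roughly 1 µm confocal steps, count somas and note cell types shared between lines. In parallel, cross to MultiColor FlpOut to isolate single cells, which needs HA, V5 and FLAG antibodies.

Register the nc82 channel to JRC2018 using CMTK, shortlist by color depth search, and compare tracings using NBLAST against FlyWire for brain or MANC for cord.

A convincing match shares soma tract, arbors and midline crossings across several animals. Show the runner-up too, and claim only a cell type when sister neurons are indistinguishable.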